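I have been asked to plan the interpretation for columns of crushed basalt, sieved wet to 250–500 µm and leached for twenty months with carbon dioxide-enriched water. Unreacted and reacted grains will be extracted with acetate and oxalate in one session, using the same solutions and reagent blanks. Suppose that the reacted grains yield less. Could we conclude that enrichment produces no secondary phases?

The obvious worry is drift between extraction batches, but a single session with shared solutions removes it.

I am less comfortable treating a mechanically altered sample as zero. If making a reference raises its signal, everything judged against it reads low, sometimes below zero. Microscopists see this with molecular tension sensors: a control cut free of one anchor can read higher than the working sensor, possibly because cutting changes its shape. The apparent negative tension does not mean that nothing is pulling.

Here the alteration is crushing, which probably leaves microfractures and attached fines that dissolve readily in both extractants. Leaching would wear those away while any new phases accumulate. I would see only the balance, and might deny precipitation that had really happened.

So the answer is no. Freshly crushed rock, especially basalt, can yield more than it does after twenty months of weathering, however carefully it was wet sieved. The subtraction does not measure secondary phases. I will tabulate both sets as acetate-extractable and oxalate-extractable pools, and call secondary formation unresolved without independent evidence from the grains. To isolate enrichment, I will request replicated columns given equal volumes of unenriched water for the same twenty months, and report the difference from those as a relative effect.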